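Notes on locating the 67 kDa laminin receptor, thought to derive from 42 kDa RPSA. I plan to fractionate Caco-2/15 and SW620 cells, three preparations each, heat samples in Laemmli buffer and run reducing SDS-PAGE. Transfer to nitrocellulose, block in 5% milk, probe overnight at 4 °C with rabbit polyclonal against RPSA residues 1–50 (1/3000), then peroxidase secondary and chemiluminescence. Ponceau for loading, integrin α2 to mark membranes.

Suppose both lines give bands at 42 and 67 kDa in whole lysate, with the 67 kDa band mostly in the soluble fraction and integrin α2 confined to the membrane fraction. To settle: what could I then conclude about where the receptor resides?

If the conclusion that the receptor is soluble proved wrong, which step would have escaped the controls? Membrane contamination of the soluble fraction is unlikely, since integrin α2 is absent there. A loosely attached protein could wash off during fractionation, which an integral marker would not reveal, but that matters only if the band is the receptor.

Its identity is the larger gap. Ponceau checks loading and integrin checks fractionation, while only apparent mass and one polyclonal antibody connect the band to RPSA. The 42 kDa band shows that the antibody recognises RPSA, without showing that it recognises nothing else. An unrelated, abundant cytosolic protein would recur in both lines and every preparation. Moreover, a 67 kDa form surviving heat, SDS and reduction would require a covalent modification or linkage that remains poorly established. Cross-reaction is therefore at least as plausible as a genuine RPSA product.

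The result shows only that a 67 kDa immunoreactive protein is mostly soluble after lysis, and it does not locate the receptor. That requires showing that the band falls with RPSA knockdown, allowing time for turnover, and is detected by an antibody to another RPSA region, ideally with immunoprecipitation and mass spectrometry. Peptide competition would not suffice, because it also blocks cross-reactive binding.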